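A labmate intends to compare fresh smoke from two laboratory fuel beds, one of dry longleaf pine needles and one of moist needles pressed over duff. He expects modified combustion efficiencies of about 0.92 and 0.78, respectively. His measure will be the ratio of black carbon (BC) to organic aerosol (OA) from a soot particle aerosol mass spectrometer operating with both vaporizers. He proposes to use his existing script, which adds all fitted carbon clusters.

The script is fine for the flaming needles, but it will overstate BC/OA for the duff bed relative to thermal-optical analysis. Expect only about a tenth of that bed's apparent BC signal to lie in the four smallest clusters. The rest is in C₅⁺ and beyond, plausibly because the laser chars organics.

The essential edit is to add a BC calculation restricted to C₁⁺–C₄⁺, at m/z 12, 24, 36 and 48. That version agrees with thermal-optical ratios in flaming and smoldering smoke alike.

To confirm it on his instrument, he should draw filters during each burn, analyze them by NIOSH-870, and correct for adsorbed vapor. The reference is elemental carbon ÷ (1.8 × organic carbon). He should read little into differences among duff replicates, because their ratios will all sit near zero.

If his original sum matches the filters after all, it can stay, and if neither matches, the filter values take over. Otherwise, he should compare the beds using the four smallest clusters.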